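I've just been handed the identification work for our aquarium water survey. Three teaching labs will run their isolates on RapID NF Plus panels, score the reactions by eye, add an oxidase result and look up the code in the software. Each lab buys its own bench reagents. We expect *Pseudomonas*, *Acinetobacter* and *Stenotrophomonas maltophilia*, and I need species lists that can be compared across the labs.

Most people would start by having each lab check its oxidase reagent on *P. aeruginosa* and *E. coli*. But those are easy calls, and reagents that agree on them can still disagree on *S. maltophilia*. Since oxidase goes into the code, a difference in purchasing could look like a difference in species.

So I need at least two manufacturers' products, including every one the labs use. I'll test them on the controls and about a dozen confirmed *S. maltophilia* from outside the survey, because a lone strain could hide the problem. I'll sample the same overnight blood agar growth and time each product as directed.

My preferred product will read those isolates negative and still catch the positive control. I'll specify now that it decides conflicts. Any lab keeping a brand that gives unexpected positives must confirm every positive with it, log both readings and look up any revised code with the other reactions unchanged. Double positives stay, since some strains really are positive.

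The evidence is slim and comes from MicroScan, so I'll count how often our readings and names actually change.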